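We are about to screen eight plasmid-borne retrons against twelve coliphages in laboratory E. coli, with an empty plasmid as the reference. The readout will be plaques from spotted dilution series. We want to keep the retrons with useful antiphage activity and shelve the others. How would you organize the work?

Plate first, but run a small cross-check before shelving anything. Spots often understate the protection that induced BstA gives in liquid, and retrons may or may not behave likewise.

Choose a weak, a negative and a strongly inhibited retron-phage pair. Divide three independent cultures of each between plaque counts and broth infections, measuring phage multiplication at 2 and 4 hours. Express both as fold reductions from the empty plasmid. Without a clear liquid advantage, continue on plates and retest only key weak or negative pairs in broth. If even one pair shows that advantage, use both assays for all 96.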